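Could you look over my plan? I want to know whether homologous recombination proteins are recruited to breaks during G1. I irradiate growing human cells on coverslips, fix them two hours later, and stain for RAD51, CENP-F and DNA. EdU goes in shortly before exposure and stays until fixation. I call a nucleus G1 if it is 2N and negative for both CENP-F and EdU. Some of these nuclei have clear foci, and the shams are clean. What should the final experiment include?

Add a parallel culture that cannot divide between irradiation and fixation. Cells hit in G2 or mitosis can divide within two hours despite the checkpoint. Their damaged daughters pass all three of your G1 criteria, and clean shams cannot expose them.

Run sham and irradiated coverslips, each with vehicle or nocodazole, present from one hour before exposure until fixation. Start at 50 ng/mL and find the lowest concentration at which shams accumulate mitoses without anaphases or telophases. Keep your gates, rejecting mitotic figures and 4N cells that have slipped out of arrest.

Score about 200 G1 nuclei per set in each of three experiments, then subtract each sham's positive fraction from that of its irradiated partner. A response that vanishes under the block was probably inherited through division. One that persists supports recruitment in G1, though not completed recombination, and a partial fall suggests both.

Confirm that irradiated S/G2 cells still form RAD51 foci in the drug, so you don't mistake suppressed recruitment for inheritance. Also stain for RPA to look for resection in G1.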